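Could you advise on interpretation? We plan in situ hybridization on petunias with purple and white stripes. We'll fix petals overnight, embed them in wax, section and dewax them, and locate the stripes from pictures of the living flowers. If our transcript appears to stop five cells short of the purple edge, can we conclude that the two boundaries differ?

You are using an indirect reference because preparation supposedly erases the direct one. Abundant signals often leave enough behind to detect. Even protein blots can light up with antibodies against a sugar-bearing lipid, probably because related sugars on proteins survive separation and transfer.

Your stripes may likewise persist, whereas mapping a whole flower onto a shrunken section could by itself create a five-cell gap.

Snapdragon pigment can last through embedding, fading only with dewaxing and hybridization. For petunia that is just a suspicion, so compare an unstained wax section with fresh tissue. If the stripes agree, photograph all sections before dewaxing and again after development. Align them by veins, and accept only gaps larger than your alignment error.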